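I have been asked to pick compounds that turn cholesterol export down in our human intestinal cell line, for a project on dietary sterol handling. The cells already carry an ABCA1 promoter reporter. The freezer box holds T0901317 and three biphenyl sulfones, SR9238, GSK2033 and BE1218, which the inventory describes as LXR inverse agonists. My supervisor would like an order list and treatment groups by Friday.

What I need is the direction in which each compound moves this promoter in these cells, and the inventory cannot tell me that. Close analogues can favour different coregulators. BE1218 can behave as a partial ABCA1 activator in astrocytoma cells, where the other two suppress. That evidence is thin and conflicts with earlier reports, so I cannot simply transfer it to intestine either.

I will therefore run curves before ordering, in our assay medium, with vehicle and T0901317 alongside. I will start at or below 1 µM, since some LXR ligands give spurious nanoluciferase signals higher up. Each score will be 100 × (compound − vehicle)/(T0901317 maximum − vehicle). A plateau near 100 means full agonism, a lower positive plateau means partial agonism, and a negative value means suppression. Only compounds that are clearly negative at our working concentration go on my list.

If one comes out positive, SRC1 recruitment to LXRβ by TR-FRET would support that reading. I will also check endogenous ABCA1 mRNA and viability, because dying cells could pass for suppression.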